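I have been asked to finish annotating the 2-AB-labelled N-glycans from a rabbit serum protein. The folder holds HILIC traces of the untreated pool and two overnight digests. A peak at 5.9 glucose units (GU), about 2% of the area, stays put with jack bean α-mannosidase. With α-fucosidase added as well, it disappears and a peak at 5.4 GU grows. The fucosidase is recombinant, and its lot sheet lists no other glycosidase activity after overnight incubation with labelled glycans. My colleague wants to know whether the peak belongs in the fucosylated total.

The natural reading is that this glycan carries fucose. That reading holds as long as the fucosidase brought only one activity into the tube, so I should think about where it came from.

I would hesitate with enzyme purified from bovine kidney, which can contain up to about 0.2% β-N-acetylglucosaminidase. Overnight, that seems sufficient to remove terminal GlcNAc from a minor glycan and let mannosidase trim the exposed arm. A peak with no fucose could then vanish, and I would need a separate glucosaminidase digest and a mass before assigning it.

Our enzyme, however, is recombinant, and this lot showed no other glycosidase activity over a comparable incubation. The source of that error is absent. I can interpret the digests normally, without extra experiments.

First, I will confirm that all three traces are calibrated against the dextran ladder, so that their GU values are comparable.

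Second, I will pair the lost peak with its product. The move from 5.9 to 5.4 GU fits the loss of one core fucose. As with any digest, I will integrate both positions to see that the area gained roughly matches the area lost.

Third, I will record the mannosidase resistance as information about the arms. Core fucose does not shield them, so they must be capped. The product's survival in the combined digest agrees with those caps remaining in place.

Fourth, I will annotate the peak as fucosylated, with a shift consistent with one core fucose, and note the enzyme lot and incubation time beside it.

Finally, I will divide its area in the untreated trace by the total glycan area in that trace and multiply by 100. I will tell my colleague that this share, about 2%, belongs in the fucosylated total.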